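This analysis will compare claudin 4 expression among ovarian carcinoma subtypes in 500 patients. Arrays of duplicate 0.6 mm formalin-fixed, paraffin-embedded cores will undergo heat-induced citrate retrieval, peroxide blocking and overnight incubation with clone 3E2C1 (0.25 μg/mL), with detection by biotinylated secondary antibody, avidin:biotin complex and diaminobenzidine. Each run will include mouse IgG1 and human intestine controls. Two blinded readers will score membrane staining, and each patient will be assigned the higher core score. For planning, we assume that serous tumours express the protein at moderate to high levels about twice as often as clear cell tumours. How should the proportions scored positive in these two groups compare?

Avidin:biotin detection relies on the tissue having little accessible biotin of its own. Heat retrieval can unmask endogenous biotin, some ovarian carcinomas contain it, and your protocol has no biotin block. To erase a twofold difference, however, it would have to make a large share of negative clear cell tumours look convincingly positive. Biotin usually gives granular cytoplasmic staining, or occasionally nuclear staining, whereas your readers are scoring membranes. Glycogen-rich cells can have a thin rim of cytoplasm that complicates this distinction, but that should affect a few borderline cores. Running the IgG1 control on a section of the array itself would reveal it.

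Small cores also rely on the antigen being reasonably evenly distributed. Taking the higher of two scores favours patchy tumours, and could narrow the ratio if clear cell tumours were much patchier than serous ones. Nothing here suggests a difference of that size. Both subtypes are sampled and scored in the same way, and duplicate cores generally represent an epithelial membrane protein adequately for comparing groups.

The remaining requirements are well met. Clone 3E2C1 is routinely used on formalin-fixed carcinomas after heat retrieval, both subtypes have epithelial membranes that can be scored, and intestine is an appropriate positive control.

You should therefore expect the proportion scored positive to be about twice as high in serous as in clear cell tumours, given your planning assumption. For illustration, true rates of 70% and 35% should produce figures near those. Define positive in advance as moderate or strong membrane staining, since counting any faint staining would measure something different and probably narrow the gap. The clear cell group will probably be the smaller one and set the precision of the ratio, but the protocol can go ahead as planned.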